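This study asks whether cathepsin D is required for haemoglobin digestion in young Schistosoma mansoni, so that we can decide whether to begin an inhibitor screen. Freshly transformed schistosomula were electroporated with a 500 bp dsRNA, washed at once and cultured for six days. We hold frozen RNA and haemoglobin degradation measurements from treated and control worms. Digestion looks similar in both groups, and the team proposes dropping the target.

No decision will be made until knockdown is confirmed. Such young worms take up long dsRNA chiefly during prolonged soaking, probably by swallowing it. Pulsing and washing typically removes at most 15% of a gut transcript and half of a tegument transcript, whereas soaking removes over three quarters of either. Normal digestion is therefore uninformative so far.

We will repeat the assay on unpulsed worms kept in 30 µg/ml dsRNA for six days. Because laboratories disagree about delivery, we will check both treatments by qPCR against matched irrelevant-dsRNA controls before interpreting digestion.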